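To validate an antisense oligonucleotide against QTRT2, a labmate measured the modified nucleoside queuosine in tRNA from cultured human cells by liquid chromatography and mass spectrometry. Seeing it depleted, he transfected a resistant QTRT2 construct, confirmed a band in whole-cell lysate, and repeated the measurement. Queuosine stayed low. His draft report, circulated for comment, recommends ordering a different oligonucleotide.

That recommendation is premature. QTRT2 works only with its catalytic partner QTRT1, which may be limiting despite never being targeted, and a lysate band does not demonstrate assembled enzyme. He should repeat the knockdown with empty vector, resistant QTRT2, QTRT1, and both together, comparing each with a control oligonucleotide. If only the pair restores queuosine, the effect is probably specific and partner-dependent. Whether these cells need extra QTRT1 remains to be tested, but failure with QTRT2 alone cannot show that the oligonucleotide hit something else.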